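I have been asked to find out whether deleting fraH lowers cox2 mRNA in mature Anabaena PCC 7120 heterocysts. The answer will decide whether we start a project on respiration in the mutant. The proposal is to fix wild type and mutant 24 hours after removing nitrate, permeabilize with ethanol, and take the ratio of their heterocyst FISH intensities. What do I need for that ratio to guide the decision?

First I need a usable denominator. Wild-type heterocysts label until roughly 20 hours and again at 48, mature-looking ones included, but are blank at 24, when the envelope seems to exclude probes. I can't assume the mutant keeps that schedule. I'll match cells by pigment and envelope, and treat any sample whose ribosomal probe labels only vegetative cells as uninformative. An apparent loss will need RT-qPCR too. I'll pilot both strains from 16 through at least 48 hours, then calculate the ratio where mature heterocysts of both admit probe.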